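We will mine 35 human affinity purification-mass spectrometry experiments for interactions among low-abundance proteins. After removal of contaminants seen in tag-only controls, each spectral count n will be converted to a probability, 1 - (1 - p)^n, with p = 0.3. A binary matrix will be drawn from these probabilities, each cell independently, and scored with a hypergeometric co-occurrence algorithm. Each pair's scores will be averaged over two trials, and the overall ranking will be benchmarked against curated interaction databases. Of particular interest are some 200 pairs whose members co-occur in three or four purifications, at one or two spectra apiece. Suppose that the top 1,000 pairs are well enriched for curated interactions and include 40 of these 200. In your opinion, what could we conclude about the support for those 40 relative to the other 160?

It helps to follow one of these pairs through the sampling. A protein with one spectrum is retained with probability 0.30, and one with two spectra with probability 0.51. Because cells are drawn independently, both partners survive in a given purification only 9–26% of the time. A pair seen together three or four times therefore keeps, on average, roughly 0.3 to 1 co-occurrence per trial.

My main concern is whether two trials can average out that variation. To be harmless, it would have to be small beside the real differences among the 200 pairs. Yet the weakest pairs have about a 57% chance of never co-occurring in either trial, and even the strongest have about a 9% chance. Others with identical data will keep two or three co-occurrences and score well. Averaging two draws reduces the standard deviation by only about 30%. Pairs with four purifications, two spectra each and few appearances elsewhere will be favoured, but luck is likely to rival or exceed those differences.

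The benchmark could also give false reassurance. Pairs with high counts are retained almost every time and can produce strong enrichment on their own. The top 1,000 could perform equally well whichever 40 weak pairs happened to enter, since those make up only 4% of the list.

You cannot conclude that these 40 are meaningfully better supported than the other 160. They may be slightly stronger on average, but a new random seed would probably replace many, quite possibly most, of them. Rerun with hundreds to thousands of trials, until independent runs agree on the ranking of these particular pairs, or calculate their expected scores directly. Then choose candidates from the stable scores and the underlying counts, and treat all 200 as tentative until then.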